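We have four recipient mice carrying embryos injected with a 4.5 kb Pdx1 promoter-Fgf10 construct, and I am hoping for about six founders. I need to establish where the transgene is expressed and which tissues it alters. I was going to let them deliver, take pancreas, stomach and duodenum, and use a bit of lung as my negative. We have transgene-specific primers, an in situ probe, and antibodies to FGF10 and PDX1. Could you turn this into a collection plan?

Move lung onto your list of expected expression sites. It has weak PDX1 around E12.5 that normally becomes undetectable by E14.5. FGF10 appears to preserve and expand those cells, and because it is secreted, a few can distort a large region. Expect severe lung malformation in roughly half of your founders.

1. List other candidates. Include foregut derivatives that respond to FGF10, based on receptor expression and knockout phenotypes. None is a proven negative.
2. Stain wild-type buds of those organs for PDX1, with exposures that reveal faint signal. A blank late section does not clear an organ.
3. Collect at E18.5, because affected pups may die around birth. Keep lung, your three planned organs and the other candidates from every founder. Look for enlarged lobes and widely spaced terminal branches.
4. Separate the left lung and the right cranial, middle, caudal and accessory lobes. Take RNA and sections from each under its own label. Take the most care here, since the abnormality can occupy one lobe and your bit of lung could miss it.
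5. Run transgene-specific RT-PCR, including controls without reverse transcriptase, and hybridize sections at several depths. Strong expression may sit in small clusters, and protein staining alone cannot locate the source.
6. Use matching tissues from nontransgenic littermates as negatives. Healthy-looking transgenic lobes are useful comparisons, but may have encountered the factor earlier.
7. Count independent founders with affected lungs. Recurrence argues against an integration accident. The chance of seeing at least one is 1 − (1 − p)^n, or about 98% for n = 6 founders at a frequency of p = 0.5.
8. Co-stain for FGF10 and PDX1. Persistent PDX1 in affected lobes supports retention of an early population.

The frequency rests on limited evidence and concerns visible malformation, so your transcript detection rate may differ. The mechanism is also inferred, and repressor elements missing from the fragment could contribute.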